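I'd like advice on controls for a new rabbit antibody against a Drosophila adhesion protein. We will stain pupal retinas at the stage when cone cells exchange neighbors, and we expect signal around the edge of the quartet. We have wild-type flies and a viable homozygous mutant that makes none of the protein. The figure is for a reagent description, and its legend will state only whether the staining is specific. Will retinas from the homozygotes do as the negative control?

Yes, they are the right control. Wholly mutant retinas become a problem when normal rearrangement is taken to mean that a protein does nothing. In the fly eye, adhesion protein loss from selected cells can disrupt a cone cell exchange that survives uniform loss, so that conclusion needs mosaics scored by cell position. Your legend concerns specificity alone, and tissue with no antigen anywhere is just what that requires.

1. Collect wild-type and null pupae of the same age.
2. Fix and stain them in parallel, using the same antibody dilution.
3. Include a junction marker in another channel to locate the quartet's edge and confirm that both samples stained properly.
4. Image equivalent planes with identical settings, and process the images identically.
5. Compare the patterns. Signal present in wild type and absent from the null depends on your protein, whereas anything remaining in the null is background or cross-reaction.

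If the boundary staining disappears in the null, show the two panels together and report that staining as specific.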